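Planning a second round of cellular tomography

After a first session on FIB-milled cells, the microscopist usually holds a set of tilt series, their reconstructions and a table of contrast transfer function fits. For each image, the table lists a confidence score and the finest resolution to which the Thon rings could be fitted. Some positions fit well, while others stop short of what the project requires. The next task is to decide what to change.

These two measures respond to different things. In untilted lamella images, increasing exposure from about 1 to 9 e⁻/Å² improves the score but scarcely moves the resolution limit. That limit follows local thickness, plausibly because different depths lie at different defocus values and their outer rings cancel.

The change to try is therefore thinner milling. Graph untilted fit resolution against thickness measured in the reconstructions, read off the thickness required, and mill to it. Then confirm that the fits extend, as the relationship is correlational. Dose independence is not established for high tilts or lower exposures.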